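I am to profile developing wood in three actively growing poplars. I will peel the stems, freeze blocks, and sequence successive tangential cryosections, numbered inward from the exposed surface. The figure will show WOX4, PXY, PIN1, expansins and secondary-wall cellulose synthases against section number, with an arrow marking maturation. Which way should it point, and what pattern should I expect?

Cambial markers beside a developmental arrow make me pause. When a few genes confer identity, every other cell expressing them gets swept in. Among protoplasts from peeled poplar, that can make ray parenchyma look like the origin and reverse its lineage. Experience varies between labs, so I would check any cluster rooted that way.

But the mistake needs markers to be deciding the order, and mine decide nothing. The section numbers record physical depth, and wood gets older inward from the cambium. Rays may contribute WOX4 transcripts to a section, but they cannot change where I cut it.

I'll plot the series as planned and point the arrow inward. I expect expansion genes to be strongest in the outer sections, with secondary-wall genes rising deeper in and then falling as vessels and fibers finish their walls.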